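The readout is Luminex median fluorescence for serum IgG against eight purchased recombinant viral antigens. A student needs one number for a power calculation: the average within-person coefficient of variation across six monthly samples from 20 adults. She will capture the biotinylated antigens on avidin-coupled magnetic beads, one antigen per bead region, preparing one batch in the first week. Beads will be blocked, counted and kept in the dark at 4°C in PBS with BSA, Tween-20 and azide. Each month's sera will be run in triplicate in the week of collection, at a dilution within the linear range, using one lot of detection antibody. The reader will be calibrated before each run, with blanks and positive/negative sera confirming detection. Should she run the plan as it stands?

The calculated coefficient of variation represents variation within people only if the assay responds equally in all six months. Dilution within the linear range guards against saturation, one detection antibody lot removes lot changes, and calibration controls the reader's optics. Triplicates reduce well-to-well error, but all three wells share any error affecting the run.

That leaves the beads and the runs themselves. A single batch ensures a common starting material, but does not ensure that it stays constant. Avidin holds biotin tightly, darkness protects the bead dyes, and azide suppresses microbial growth. None of these establishes that eight different recombinant proteins will retain their epitopes for five or more months in liquid at 4°C. A positive serum could lose substantial signal and still confirm detection.

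Because each month's sera are run separately, bead age and run differences are confounded with collection month. As an illustration, a steady fall from 100 to 70 across six runs gives a coefficient of variation of about 13% in a person whose IgG never changes. A true value of 10% would then appear as roughly 17%, nearly tripling a sample size that scales with variance. Averaging over 20 adults cannot remove an error they all share. Such decay is unmeasured here, but nothing in the plan excludes it.

Serum IgG is stable when frozen, and only one final number is needed, so monthly measurement is unnecessary. Four people's samples occupy 72 wells in triplicate, allowing the whole set to fit on five plates with controls.

The plan should therefore change. She should freeze aliquots at −80°C as they are collected, prepare the beads after the last collection, and assay everything together, with each person's six samples on the same plate.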